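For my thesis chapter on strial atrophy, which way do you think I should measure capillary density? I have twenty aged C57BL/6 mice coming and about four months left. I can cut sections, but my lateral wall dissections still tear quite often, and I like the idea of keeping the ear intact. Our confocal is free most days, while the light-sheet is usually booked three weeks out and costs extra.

I'd use cryosections on your confocal. You can already cut them, they show strial thinning and capillaries together, and four months leaves little room for torn dissections or three-week waits.

Perfuse, fix overnight in 4% PFA at 4°C, and decalcify in 10% EDTA for about three to five days. Cryoprotect in 30% sucrose and cut 20 to 30 µm sections parallel to the modiolus. Stain vessels with CD31 or podocalyxin in far-red, where age-related autofluorescence is lower, and add KCNQ1 to mark the luminal border. Take z-stacks at about 1 µm steps from three to five spaced, near-midmodiolar sections per ear.

Measure the apex, middle and base separately, blinded, with the mouse as your replicate. Report capillary profiles per strial cross-section and strial area alongside density, because a shrinking stria can hide vessel loss. Include young controls, and pilot on spare ears now.

Keep each opposite ear fixed and intact. Clearing is better if you need length and branching along the whole spiral, and your confocal may manage it with a long working distance objective and a sealed dish of ethyl cinnamate, after bleaching the pigment. Whole mounts also show branching well, but only choose them if your practice dissections become reliable.

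If the sections are going well by month two, book one light-sheet session for a few intact ears. Clear them in ethyl cinnamate if they must wait, or in dibenzyl ether only in the week before your slot, since longer in the ether can give the stria far-red background that obscures vessels.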